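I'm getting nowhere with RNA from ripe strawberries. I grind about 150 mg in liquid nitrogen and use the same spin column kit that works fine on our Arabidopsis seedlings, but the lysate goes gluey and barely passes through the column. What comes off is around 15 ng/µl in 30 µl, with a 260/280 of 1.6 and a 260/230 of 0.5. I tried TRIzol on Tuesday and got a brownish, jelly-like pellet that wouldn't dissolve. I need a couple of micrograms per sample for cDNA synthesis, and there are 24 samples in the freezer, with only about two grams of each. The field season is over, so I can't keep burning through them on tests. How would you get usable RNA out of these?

I'd switch to CTAB extraction with LiCl precipitation. The glue is pectin and the browning is oxidised polyphenols, which both your methods handle poorly. Practise on shop strawberries first.

Add 500 mg of frozen powder to 5 ml of 65°C buffer (2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA, with 2% fresh mercaptoethanol) for 10 minutes. Extract twice with chloroform, add a third volume of 8 M LiCl and leave overnight at 4°C. Spin cold at 12,000 g for 30 minutes, wash with 70% ethanol, dissolve in 30 µl and DNase treat.

Expect several micrograms, but check one real sample on a gel before committing the rest. If it's still viscous, repeat the LiCl step. Sigma's Spectrum plant kit is a good fallback.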